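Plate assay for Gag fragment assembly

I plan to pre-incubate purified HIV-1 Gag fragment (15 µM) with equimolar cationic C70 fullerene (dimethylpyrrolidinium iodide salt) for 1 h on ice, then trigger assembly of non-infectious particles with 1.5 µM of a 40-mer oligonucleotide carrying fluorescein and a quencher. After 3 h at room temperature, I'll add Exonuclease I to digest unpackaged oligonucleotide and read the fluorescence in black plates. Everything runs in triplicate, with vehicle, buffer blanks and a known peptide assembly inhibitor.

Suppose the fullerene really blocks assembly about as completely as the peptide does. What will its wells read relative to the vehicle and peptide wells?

Let's follow the signal. Assembly shelters the oligonucleotide, keeping fluorescein beside its quencher, so vehicle wells are dim. The peptide leaves it exposed to the nuclease, so those wells are bright. The fullerene will match the peptide only if digestion and light collection are equally efficient.

We should check the light first, because C70 derivatives absorb across the blue and green. Taking a rough extinction coefficient of 15,000 to 20,000 per molar per centimetre, 15 µM gives an absorbance near 0.1 over a 3 to 5 mm depth. Losing both excitation and emission light would cost roughly 20 to 30% of the signal. If vehicle wells were, say, half as bright as peptide wells, that alone would erase about half the assay window. Subtracting buffer blanks cannot restore it.

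Next we compare the binding partners. We have ten fullerenes per oligonucleotide, supplying roughly 15 to 30 µM positive charge against 60 µM phosphate. That cannot neutralise all the DNA, and Gag competes for it, but a few bound cages or a small aggregate could stall an exonuclease. Fullerenes also quench nearby dyes, and fluorescein is anionic. An association with a dissociation constant near 15 µM could cost up to half the remaining signal. We can't fix the size of these effects without a test, but both push the reading down. Collisional quenching by iodide, by contrast, is negligible at tens of micromolar.

So we expect the fullerene wells to read below the peptide wells despite equal inhibition. Most likely they will fall between peptide and vehicle, resembling partial inhibition, although strong probe binding could take them to vehicle level or lower. We should add fullerene to predigested probe to measure the signal loss, compare peptide alone with peptide plus fullerene to capture the total interference, and confirm assembly by pelleting or electron microscopy.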